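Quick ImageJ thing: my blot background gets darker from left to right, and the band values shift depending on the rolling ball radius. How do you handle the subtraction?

I'd skip the rolling ball and subtract a local background for each band, which follows the gradient without any radius to choose. Your values shift because a small ball rises into broad bands and removes real signal.

Work on the original, unsaturated 16-bit TIFF:

- Turn on Area, Mean Gray Value and Integrated Density under Analyze, Set Measurements. If the bands have lower pixel values than the background, invert a copy first.
- Draw a rectangle that just contains the largest band, and use it for every lane.
- Measure each band, then blank regions directly above and below it in the same lane.
- Average the two background means, multiply by the band box area, and subtract that from IntDen. Treat the loading control the same way before normalising.

If the lanes are smeary or the bands crowded, use lane profiles under Analyze, Gels instead. Close each peak with a straight baseline and click inside it with the wand. If you need the rolling ball for batch processing, start with a radius several times the band height and tick Create Background to preview what gets removed. Increase it until no ghost bands appear, then check that doubling it barely changes your ratios.

Save your boxes in the ROI Manager so you can repeat the measurement. Next time, use enough antibody solution and substrate to cover the membrane evenly, and check that the rocker is level.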